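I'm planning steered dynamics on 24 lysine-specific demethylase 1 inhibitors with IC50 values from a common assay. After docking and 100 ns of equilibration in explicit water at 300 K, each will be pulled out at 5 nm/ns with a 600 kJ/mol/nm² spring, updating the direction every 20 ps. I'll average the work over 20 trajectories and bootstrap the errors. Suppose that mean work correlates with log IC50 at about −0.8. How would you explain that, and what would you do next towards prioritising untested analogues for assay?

The sign makes sense: stronger inhibitors have lower IC50 values and tend to hold contacts that take more work to break. A correlation of −0.8 accounts for about 64% of the variance, with a rough 95% interval of −0.6 to −0.9 for 24 compounds.

Does the fast pull undermine that? At 5 nm/ns, much of the work is dissipated, so these values aren't binding free energies and would shrink at lower speed. But every ligand gets the same protocol, and you would have measured the correlation with that friction already included. For ranking similar compounds at the same speed, that is enough.

So I'd treat mean work as an empirical score for how firmly a ligand is held. Fit log IC50 against it, estimate prediction error by leave-one-out validation, and see how much it improves on docking score or molecular size. Then run the untested analogues with identical settings, treating differences within the bootstrap errors as ties. Send the highest-work compounds for assay, with a few middle and low scorers to test the ranking prospectively.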